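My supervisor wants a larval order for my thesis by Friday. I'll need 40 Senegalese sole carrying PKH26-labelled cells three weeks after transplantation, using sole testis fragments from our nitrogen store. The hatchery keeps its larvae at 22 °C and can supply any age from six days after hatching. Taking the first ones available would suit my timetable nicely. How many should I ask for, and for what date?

The date has to come first, because it sets the number. Larvae injected as metamorphosis begins give about one positive in four. At 22 °C that means roughly day 10, when they measure 5.2 mm. Taking them on day 6 would save four days and lose more than half my positives, and slipping to day 16 or 20 would do the same.

At one in four, 160 injections would give 40 only on average. Five per positive leaves some margin, so I need 40 × 5 = 200. Those same 200 injected on day 6 would probably give fewer than 25.

I don't know how many days either side of onset are equally good, so I'll watch the larvae and thaw when metamorphosis starts. I should thaw generously too, allowing for about half the cells being lost.

Afterwards they go to 20 °C with uninjected siblings. At three weeks I'll fix in Carnoy's solution, divide the number with abdominal label by 200 and record survival separately.

I'll order 200 recipients plus 100 sibling controls, ready to inject on day 10.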